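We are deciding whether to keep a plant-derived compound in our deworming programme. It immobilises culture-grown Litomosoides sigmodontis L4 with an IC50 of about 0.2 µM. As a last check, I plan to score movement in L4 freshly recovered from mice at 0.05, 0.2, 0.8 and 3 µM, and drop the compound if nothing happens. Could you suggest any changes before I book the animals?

Go much higher before judging it. Cultured larvae can move well while developing poorly, and in heartworm their host-reared counterparts may need a hundredfold more drug, or beyond. Your series could therefore miss real activity.

Use 0.2, 2, 6, 20, 60 and 200 µM, as far as the compound stays dissolved, with a solvent-matched control. The heartworm evidence is slim and may not transfer, so assay both larval sources together and calculate their IC50 ratio. Even weak paralysis would not, alone, prove that the compound fails in animals.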